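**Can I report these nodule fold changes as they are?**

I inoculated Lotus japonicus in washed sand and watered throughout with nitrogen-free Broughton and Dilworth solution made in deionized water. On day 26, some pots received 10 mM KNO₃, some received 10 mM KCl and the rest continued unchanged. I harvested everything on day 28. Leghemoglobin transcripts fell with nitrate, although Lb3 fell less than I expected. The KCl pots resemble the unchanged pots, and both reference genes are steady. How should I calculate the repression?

**Best answer**

Most people would start by dividing normalized control expression by normalized treated expression, and that is correct for your experiment.

That ratio understates the full response when the controls have themselves been fed nitrate. Even the 0.5 mM found in many nutrient recipes can lower leghemoglobin transcripts while allowing nodules to form. Your controls received nitrogen-free solution throughout, so they already provide the baseline you need. There is nothing to correct and no reason to grow another batch.

For each sample, divide the efficiency-corrected quantity of each Lb transcript by the geometric mean of your two reference genes. Then divide the control mean by the nitrate mean, gene by gene, and give a confidence interval based on your biological replicates. Show the KCl result alongside, since it argues against a simple salt effect.

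A smaller drop in Lb3 is plausible, because it is less sensitive to nitrate than Lb1 or Lb2. Report your ratios as transcript repression after two days at 10 mM. Claims about protein or nitrogen fixation would need their own measurements.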